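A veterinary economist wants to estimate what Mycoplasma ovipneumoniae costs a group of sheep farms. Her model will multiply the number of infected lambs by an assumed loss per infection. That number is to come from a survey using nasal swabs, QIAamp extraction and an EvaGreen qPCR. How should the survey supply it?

A hasty estimate could omit most of the cost. Barring false positives, apparent prevalence equals true prevalence times sensitivity, so cost shrinks by that same factor. Detection requires target on the swab and a working reaction. These extracts can carry an unidentified inhibitor, and an affected assay misses most infections in undiluted nasal DNA. Nasopharyngeal swabbing raises detection. Tenfold dilution reduces inhibitor but also target, so run undiluted and 1:10 wells, accepting either with the correct melt peak. Misses remain, so cross-check negative nasopharyngeal extracts by conventional PCR, sequence the products, and model costs from the combined positives.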